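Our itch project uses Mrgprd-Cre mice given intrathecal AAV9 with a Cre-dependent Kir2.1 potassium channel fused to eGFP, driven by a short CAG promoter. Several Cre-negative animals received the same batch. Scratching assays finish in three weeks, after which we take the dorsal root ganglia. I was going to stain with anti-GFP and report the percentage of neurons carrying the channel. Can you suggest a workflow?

Base your percentage on RNAscope for eGFP mRNA, and buy the probes before the cull. A tagged channel delivered intrathecally may leave so little protein in each neuron that an antibody count shifts with every threshold adjustment and misses cells. Transcript detection does not depend on protein accumulating. This warning comes from qualitative experience with GluCl, so your fusion may fare better. Trust anti-GFP only if it gives distinct positives and matches hybridisation on adjacent sections.

Keep your fixed cryosections free of RNase. Following hydrogen peroxide and protease pretreatment, incubate separate sections with eGFP, negative-control and positive-control probes at 40°C for two hours. Amplify, develop with a tyramide fluorophore and add a neuronal marker.

Measure each neuron under identical imaging conditions. Set the threshold at the negative-probe mean plus two standard deviations, and calculate the percentage exceeding it among at least 300 neurons per mouse. Repeat this in the injected Cre-negative animals to quantify leak. Describe the cells as transcript-positive, since mRNA does not establish channel function.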